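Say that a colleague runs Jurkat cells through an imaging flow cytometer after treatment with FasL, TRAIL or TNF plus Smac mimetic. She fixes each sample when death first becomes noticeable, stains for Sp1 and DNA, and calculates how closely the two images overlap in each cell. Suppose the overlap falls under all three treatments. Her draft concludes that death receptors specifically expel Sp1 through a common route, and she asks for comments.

The measurement supports a change in Sp1 localization. It does not yet support "specifically" or "a common route". The score would fall whether Sp1 left alone or with many other proteins, and collecting more cells would not separate those cases. A nuclear protein can be released selectively in one TNF death setting and together with its paralog in another. This is unproven for Sp1, FasL or TRAIL, so each treatment should be checked directly.

The main revision is to add a nuclear paralog, such as Sp3, to every sample. She should confirm that the antibodies distinguish the two and establish both resting distributions in her own Jurkat stock, where the comparator must be nuclear.

She should also replace the separately chosen endpoints with a shared time course, including vehicle and several harvests before rupture. Fixation, staining and image masks should be the same throughout, with a fixable viability dye to exclude ruptured cells. As the design stands, a difference in timing could be mistaken for a difference between ligands.

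Each treatment then gets its own reading. A fall in Sp1 overlap with Sp3 still nuclear shows selectivity relative to Sp3. A fall in both calls for an inert nuclear reporter, which would suggest general leakage or transport failure if it escaped and shared regulation if it stayed. If neither changes, she should confirm that the ligand is active and harvest later.

Where release proves selective, she can pursue the route with inhibitors, mutants and the separate cocktail ingredients. Whether Sp1 matters for death is another experiment, worth doing even where Sp3 also moves. Depletion under each treatment, followed by rescue with cytoplasmic Sp1, would address it.

For the present draft, she should write that Sp1 redistributes under all three treatments with selectivity untested, and book the cytometer for the run with both proteins.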